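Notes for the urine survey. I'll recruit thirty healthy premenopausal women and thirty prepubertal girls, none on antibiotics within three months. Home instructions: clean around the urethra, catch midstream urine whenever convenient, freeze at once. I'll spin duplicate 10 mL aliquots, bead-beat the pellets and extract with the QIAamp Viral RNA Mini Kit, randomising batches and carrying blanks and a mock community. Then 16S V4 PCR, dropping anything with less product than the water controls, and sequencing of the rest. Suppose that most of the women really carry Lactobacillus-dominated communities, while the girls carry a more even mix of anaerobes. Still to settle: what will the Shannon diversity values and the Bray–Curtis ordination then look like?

The expected contrast depends first on enough DNA reaching the PCR. Despite its name, the Viral RNA kit recovers DNA on its silica membrane as well, and bead-beating opens tough Lactobacillus walls. As a rough estimate, 1,000 to 100,000 bacteria per mL, a 10 mL aliquot, four 16S copies per cell, 20% recovery and a twentieth of the eluate per reaction give 400 to 40,000 templates. Reagent background is plausibly tens to a few hundred copies. Most samples should therefore exceed it, although the sparsest could gain spurious diversity or be dropped. Sequencing the blanks and recording exclusions by group will identify those marginal cases.

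Collection time could change urine concentration, and hence yield, by perhaps severalfold. Shannon diversity and Bray–Curtis distances calculated on relative abundances depend on proportions, however, so dilution matters mainly near background. To erase the contrast, timing would have to turn a community of roughly 90% Lactobacillus into an even mixture across many donors, which is implausible.

Most women should thus have low Shannon values, roughly 0.2 to 1.5 using natural logarithms, against roughly 2 to 3 for the girls, equivalent to about seven to twenty equally abundant taxa. Bray–Curtis ordination should largely separate the groups along an axis tracking Lactobacillus abundance. The women should cluster fairly tightly at genus level, but may split by dominant Lactobacillus type at sequence-variant level. The girls should form a broader cloud, with the few women lacking Lactobacillus dominance falling nearer to or among them.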